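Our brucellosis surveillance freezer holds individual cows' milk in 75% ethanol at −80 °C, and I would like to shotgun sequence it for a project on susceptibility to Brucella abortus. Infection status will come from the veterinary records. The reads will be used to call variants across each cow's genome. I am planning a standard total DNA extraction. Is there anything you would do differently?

Your extraction fits the job, because the genome you need is the cow's. Bovine DNA becomes an obstacle when the aim is to find scarce Brucella reads. In that case I would recommend HostZERO depletion, which still permits detection after this kind of ethanol storage. Here the records supply infection status, and depletion would destroy the material you want to genotype.

Maintain suitable containment until the samples are inactivated. Mix each tube, pellet the cellular material, remove the ethanol and extract total DNA with a kit suited to milk. Include an extraction blank in each batch.

Somatic cell content varies between cows, so measure the yield by fluorometry and check fragment size before library preparation. Extract more milk from any animal whose yield falls short. Sequence a few libraries, align them to the cattle reference and use their mapping and duplication rates to set the depth for variant calling. Then process the rest of the collection with the same total extraction.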